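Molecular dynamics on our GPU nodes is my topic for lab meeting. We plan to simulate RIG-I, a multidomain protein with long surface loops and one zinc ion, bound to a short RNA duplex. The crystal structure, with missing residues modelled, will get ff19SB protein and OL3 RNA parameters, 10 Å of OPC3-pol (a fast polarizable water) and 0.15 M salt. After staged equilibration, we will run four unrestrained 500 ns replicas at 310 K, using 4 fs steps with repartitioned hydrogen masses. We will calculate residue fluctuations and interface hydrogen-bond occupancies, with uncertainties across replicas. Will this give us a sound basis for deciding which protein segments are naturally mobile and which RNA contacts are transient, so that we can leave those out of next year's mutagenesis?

Leaving residues out of mutagenesis requires that their simulated motion belongs to RIG-I itself. Is there enough sampling? Exposed hydrogen bonds exchange in picoseconds to nanoseconds, and many loops rearrange within tens of nanoseconds, so four 500 ns runs should support a local ranking. Slower domain motions will be missed, but that mostly makes things look too stable, which would keep them on the candidate list.

Could the time step or zinc mislead me? Repartitioning with constrained hydrogen bond lengths makes 4 fs routine, and OPC3-pol is designed to accommodate it. The zinc needs suitable parameters for its four cysteines, but that is ordinary preparation affecting one site among roughly 900 residues.

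What about the water? The usual partner for ff19SB is OPC, and OPC3-pol is a different model despite its name. Here the water can polarize in response to charged groups, while the protein and RNA keep fixed charges. Every salt bridge and hydrogen bond competes with hydration, so that asymmetry could favour separating the partners. How large an error would matter? At 310 K, RT is about 0.6 kcal/mol. A bias of 1 kcal/mol, tiny beside ionic hydration energies of 70 or more, shifts an equilibrium fivefold and turns 80 percent occupancy into about 45 percent. Even 0.2 kcal/mol across twenty cooperating contacts shifts their balance several hundredfold. Long loops, domain interfaces and a charged RNA-binding surface offer many such contacts.

Would the replicas reveal this? They share one energy function, so all four could loosen and agree convincingly. An expanding complex could also use up its 20 Å separation from periodic images. Artificial loosening would look just like the mobility and transient binding being sought.

I would not base exclusions on this setup. I cannot be sure the complex will loosen, but I consider the risk substantial. I would run the production replicas in ordinary OPC, and check that domain folds and the crystallographic RNA grip persist before dropping any residues.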